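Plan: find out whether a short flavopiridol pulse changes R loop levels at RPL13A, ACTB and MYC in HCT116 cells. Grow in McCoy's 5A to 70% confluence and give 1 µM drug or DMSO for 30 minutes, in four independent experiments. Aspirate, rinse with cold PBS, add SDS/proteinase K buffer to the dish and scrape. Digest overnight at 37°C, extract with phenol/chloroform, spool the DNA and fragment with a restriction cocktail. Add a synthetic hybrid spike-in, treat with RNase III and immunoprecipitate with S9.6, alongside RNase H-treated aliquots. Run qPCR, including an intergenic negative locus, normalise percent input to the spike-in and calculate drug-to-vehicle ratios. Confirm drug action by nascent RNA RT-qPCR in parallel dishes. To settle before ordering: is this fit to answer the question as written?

R loops can turn over within minutes, so the main question is whether the DNA you extract still reflects the end of the pulse. At 1 µM, flavopiridol should block pause release quickly. Polymerases already elongating continue at roughly 2 to 4 kb per minute, and your three genes are each only a few kilobases long. Thirty minutes should therefore allow them to clear and existing hybrids to begin resolving.

Because inhibition is reversible, transcription could restart if the cells spent time in warm, drug-free liquid during trypsinisation or pelleting. Your cells instead get one cold rinse and are lysed in the dish. SDS promptly inactivates polymerases, helicases and endogenous RNase H, leaving little opportunity for recovery. The overnight digestion is long, but by then those enzymes are gone, and established hybrids are generally stable at 37°C. Spooling and restriction digestion are gentle, and although some short, fragile loops may be lost, both groups receive the same handling.

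The antibody could mislead you by binding double-stranded RNA, but RNase III reduces that interference, while the RNase H aliquots and intergenic locus establish specificity and background. A widespread fall in R loops would undermine normalisation to another active gene, whereas your synthetic spike-in is independent of the drug. It enters too late to track extraction losses, but percent input already accounts for the amount of DNA recovered. Restriction fragments limit resolution, so a promoter and nearby gene body may be reported together, which is acceptable for a question about levels at these loci. Finally, the nascent RNA measurement will help distinguish an unchanged hybrid signal from an inactive drug.

I would order the reagents and go ahead as written. I am fairly confident that the risk of losing or creating a drug effect during handling is low, and that the ratios will give a fair measure of whether the pulse changes RNase H-sensitive hybrid levels on the fragments you assay.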